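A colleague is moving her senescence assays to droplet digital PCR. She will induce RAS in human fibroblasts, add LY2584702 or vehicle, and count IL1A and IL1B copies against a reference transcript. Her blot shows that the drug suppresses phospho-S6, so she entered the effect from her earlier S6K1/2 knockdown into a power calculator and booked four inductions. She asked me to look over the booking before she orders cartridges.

Replace the knockdown effect with a much smaller one. In RAS-senescent human fibroblasts, LY2584702 suppresses phospho-S6 yet lowers IL1A and IL1B only slightly, while depleting either S6K alone lowers cytokines with little change in phospho-S6. Her blot shows an active drug, but it cannot justify expecting a knockdown-sized response. Counting droplets does not alter that biology.

Without cytokine numbers for this compound, she should assume about a 20% reduction, purely as a planning judgment, and be prepared to detect nothing. On a log2 scale, that is δ = −log2(0.8) = 0.32. She should split pilot inductions between drug and vehicle and find s, the standard deviation of the paired differences in log2 normalized copies. For 80% power at two-sided α = 0.025 per gene, she needs about 9.5(s/δ)² + 3 pairs. If s were 0.3, that would mean twelve inductions.

I would keep the double knockdown and add Torin1 as positive controls. The evidence covers one compound in one fibroblast model, so her pilot matters.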